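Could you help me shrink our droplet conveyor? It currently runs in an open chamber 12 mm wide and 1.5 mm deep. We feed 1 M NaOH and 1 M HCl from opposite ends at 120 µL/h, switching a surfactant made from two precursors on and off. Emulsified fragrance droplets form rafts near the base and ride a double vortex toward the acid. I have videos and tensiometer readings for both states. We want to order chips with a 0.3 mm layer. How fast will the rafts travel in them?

Hold the order until you know what carries the rafts. Your surfactant may assemble them while the feeds provide the transport, and those effects could respond very differently to depth.

**First, compare the scales.** For depth h, width L, viscosity μ and flow rate Q, pumping gives Q/(hL), about 2 µm/s here. A density difference gives Δρgh³/(48μL), over 1 mm/s for your undiluted feeds. A tension difference gives Δγh/(4μL). Your tensiometer difference is only a ceiling and may vastly exceed what exists in the chamber. With the same driving differences, a fivefold thinner layer slows Marangoni flow fivefold but buoyant flow 125-fold.

**Second, do the deciding experiment.** In the present chamber, retain the acid and base at their usual rates and remove one precursor, then the other. A double vortex that appears both times does not require the surfactant, even though it points away from the base.

**Third, check the plumbing.** Reverse the inlets and see whether the pattern follows. Then run water in place of each feed and of both. Water removes density contrast and reaction at once, so it cannot choose between them.

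**Fourth, measure transport and raft formation independently in all runs.** Use particle image velocimetry averaged over roughly two minutes, and log where rafts form and break up. Look at speeds as well as shapes, since the surfactant might boost a surviving vortex.

**Fifth, challenge buoyancy.** It remains unproven while neutralisation heat, salt and your emulsifier are present, and flow direction cannot settle it. Using an additive with little surface activity, match both feeds and the bath in density, or invert the contrast. Buoyant transport should slow or reverse.

If it does, expect rafts that may still form but hardly travel in the new chip. If transport instead needs both precursors and ignores density, start from the fivefold slowdown. Confirm either forecast in one shallow prototype.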